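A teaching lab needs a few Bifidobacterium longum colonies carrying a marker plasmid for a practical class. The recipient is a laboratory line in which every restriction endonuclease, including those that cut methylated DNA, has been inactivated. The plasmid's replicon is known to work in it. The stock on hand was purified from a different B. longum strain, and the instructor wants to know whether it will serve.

Expected colonies equal the number of cells receiving plasmid, times the probability of escaping restriction, times the probability of establishment, times the fraction plated. Donor methylation acts mainly on the escape term. In a restricting recipient, another strain's pattern can push that term below its value for unmethylated DNA, which makes dam⁻ dcm⁻ E. coli the default without a matched donor. This recipient has no active restriction, so the term is approximately one for any source. Use the existing stock, electroporate as usual, and calculate efficiency as colonies ÷ (micrograms × fraction plated).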